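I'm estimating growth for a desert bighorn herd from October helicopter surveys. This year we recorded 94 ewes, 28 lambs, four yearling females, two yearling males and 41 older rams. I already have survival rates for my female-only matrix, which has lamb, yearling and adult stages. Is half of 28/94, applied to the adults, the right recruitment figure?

That figure probably runs low. Your 94 ewes may include yearlings of both sexes, and recognizing six does not tell you how many others were mislabeled. Pool them so the labels stop mattering: R = 28 / (94 + 4 + 2) = 0.28.

Then calculate female lambs as 0.5 × 0.28 × (A + 2Y), using modeled adult females A and yearling females Y from the same October as the lambs. Although yearlings do not breed, counting the females twice rebuilds your denominator, males included. This assumes you encounter both yearling sexes equally. Repeat for each survey year.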